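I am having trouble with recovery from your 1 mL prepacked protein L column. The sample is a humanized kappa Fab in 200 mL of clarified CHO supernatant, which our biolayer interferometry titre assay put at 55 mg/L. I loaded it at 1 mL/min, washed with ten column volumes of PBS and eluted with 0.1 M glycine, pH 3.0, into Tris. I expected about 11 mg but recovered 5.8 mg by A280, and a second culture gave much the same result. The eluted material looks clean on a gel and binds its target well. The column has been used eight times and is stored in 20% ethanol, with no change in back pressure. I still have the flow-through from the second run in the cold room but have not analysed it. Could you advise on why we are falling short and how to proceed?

The most likely explanation is that the titre overstates your Fab, with breakthrough during loading a close second. CHO cells often secrete free kappa light chain and its dimer, which protein L or anti-kappa sensors also detect, and an IgG standard curve can misreport Fab substantially. Your saved flow-through is the quickest way to distinguish these. Run it beside the starting supernatant, if any remains, on anti-CH1 sensors, using your purified Fab diluted in spent medium as the standard. A non-reducing anti-CH1 Western also works.

If the flow-through has little Fab and the corrected titre is near 30 to 35 mg/L, the column is working well and you simply need more culture. Check your A280 conversion against the Fab's calculated extinction coefficient too.

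If substantial CH1 signal remains, the column is probably overloaded or loading too fast. At 1 mL/min, residence time is only one minute, 11 mg may approach the working capacity, and free light chain competes for sites. Reload the flow-through at 0.25 mL/min. If that recovers more Fab, load the next batch at that rate overnight in the cold, and either split the load or connect two columns in series, collecting fractions to see when breakthrough starts. Fouling can reduce capacity without raising pressure, so clean as the column instructions specify, typically with 10 to 15 mM NaOH, as protein L tolerates little alkali.

If the CH1 signal passes through again, it may be Fd (VH-CH1) homodimer, which some humanized heavy chains form. This reads as Fab on anti-CH1 sensors and blots but has no light chain to bind protein L. Capture some on CH1 resin and check its non-reduced intact mass. If confirmed, increase the proportion of light chain plasmid.

If the titre holds up and the flow-through is empty, Fab is probably staying bound at pH 3.0. Check the wash, then elute with five column volumes of 0.1 M glycine, pH 2.5, into one tenth volume of 1 M Tris, pH 8.5. A further Fab peak means you should use that pH routinely.

Light chain dimer can copurify and resemble Fab on a gel, so confirm your standard by intact mass. If that dimer is abundant, or capture of true Fab remains poor at the slower rate, a CH1 affinity resin is the better choice because it does not bind free light chain. Rule out Fd homodimer before switching, as it would copurify and inflate your yield with inactive protein.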